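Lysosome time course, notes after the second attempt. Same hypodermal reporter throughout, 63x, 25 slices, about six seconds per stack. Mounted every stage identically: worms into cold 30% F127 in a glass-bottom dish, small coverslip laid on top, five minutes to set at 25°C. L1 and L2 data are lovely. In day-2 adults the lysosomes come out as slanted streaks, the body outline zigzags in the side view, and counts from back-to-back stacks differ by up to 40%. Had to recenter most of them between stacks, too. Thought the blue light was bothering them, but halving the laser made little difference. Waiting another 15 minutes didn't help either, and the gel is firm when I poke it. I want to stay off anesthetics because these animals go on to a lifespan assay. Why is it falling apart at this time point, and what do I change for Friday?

The adults are moving during the stacks, which explains the streaks, zigzags and unstable counts. F127 alone holds small larvae, but day-2 adults are strong enough to push through even fully set gel, and a coverslip simply laid on top adds little restraint. Waiting longer and halving the laser have largely ruled out setting time and light, so the change for Friday is controlled compression to about half their width, which lets friction against the glass hold them.

Mix sparse 30 µm spacer beads into the cold F127. That suits adults 60 to 80 µm wide, whereas 40 µm beads can still let them slide tens of microns per stack. Movement in F127 varies between labs, so measure a few animals and try the mount on spares beforehand. Use only a few microliters, press the coverslip down onto the beads while the gel is still liquid, and keep a small weight on it while it sets. Transferring with a pick will avoid diluting the gel. If they still slide, you need less gel or a smaller gap, and if they bulge at the vulva, a larger one.

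If that fails or you can't get spacers in time, the fallback is a 10% agarose pad with about 0.5 µL of 0.1 µm polystyrene beads under a coverslip, which is also drug-free and recoverable. Cropping the field to get stacks down to two or three seconds will help with either mount, especially as a micron or two of motion remains and lysosomes move on their own, but keep the pixel size and z spacing so counts remain comparable with the larvae.

The test is three consecutive stacks with a smooth side view, no recentering and counts within about 10%. Any elongated lysosomes left in a still animal may be real, since hypodermal lysosomes become more tubular with age.

Adults tolerate this compression well for short sessions. For the lifespan assay, keep mounting to about ten minutes, flood with cool M9, lift the coverslip without sliding it, and move the worms straight onto food. Unmounted siblings will show whether the handling affects survival. The L1 and L2 data can stay, but the day-2 counts need repeating.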